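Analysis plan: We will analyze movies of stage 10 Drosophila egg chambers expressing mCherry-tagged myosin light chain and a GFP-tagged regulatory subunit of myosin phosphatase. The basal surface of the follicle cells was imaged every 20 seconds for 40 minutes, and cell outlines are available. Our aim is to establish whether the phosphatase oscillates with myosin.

We will measure at two scales, because phosphatase redistributes toward myosin during pulses, and masks covering most of a cell cancel local gains against surrounding losses. After registering each cell, we will place a small square inside the brightest medial patch of its time-averaged myosin image and keep it fixed relative to the cell. Both channels will be averaged within the square and the whole basal outline, corrected for bleaching, and normalized to their means. Local phosphatase oscillation at myosin's period, with a nearly constant whole-cell trace, will support redistribution.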